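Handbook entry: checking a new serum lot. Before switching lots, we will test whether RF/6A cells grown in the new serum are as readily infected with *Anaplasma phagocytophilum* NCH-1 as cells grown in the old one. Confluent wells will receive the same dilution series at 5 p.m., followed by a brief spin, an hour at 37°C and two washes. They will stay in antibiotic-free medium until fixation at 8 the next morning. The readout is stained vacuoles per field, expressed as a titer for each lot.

The natural first choice is to fix, stain and count the wells as they are, and that is correct here. Such counts become misleading after about 18 h, when vacuoles start emptying and their progeny seed small new ones. Cultures due for counting at 24 to 26 h therefore need chloramphenicol from 16 h. From 5 p.m. to 8 a.m. is only 15 h, so these wells are fixed before release begins.

1. Fix in ice-cold methanol for 10 min at 8 a.m., which stops the infection in its first round.
2. Stain with DAPI and P44 antiserum, so that both DNA and a bacterial surface protein identify each vacuole.
3. Choose dilutions with fewer than 50 vacuoles per 40× field and counts that halve at each twofold step, because there the count tracks the dose.
4. Average four fields per dilution. Vacuoles do not fuse, so each represents one unit.
5. Multiply the mean by the well-to-field area ratio and the fold dilution, then divide by the inoculum volume in mL. Compare the two lots directly on these titers.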